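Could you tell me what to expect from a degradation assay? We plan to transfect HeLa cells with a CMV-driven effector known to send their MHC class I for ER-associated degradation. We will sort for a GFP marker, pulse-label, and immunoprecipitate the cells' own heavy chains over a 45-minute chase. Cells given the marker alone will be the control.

A strong promoter in a turnover experiment makes me ask what is being overproduced, because a protein in great excess can outrun the systems that remove it and seem falsely long-lived. When MHC class I itself is driven by CMV, it can stay largely intact even with plenty of effector bound, probably because the cell's degradation machinery saturates. That design calls for a weaker substrate promoter, such as SFFV U3, before any tuning of the effector.

The problem requires surplus substrate, however, and your heavy chains come from the cells' own genes. Only the effector is under CMV, where it can stay. Expect the labelled heavy chain to disappear faster with the effector than with the marker alone, and run the chase as you have planned it.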